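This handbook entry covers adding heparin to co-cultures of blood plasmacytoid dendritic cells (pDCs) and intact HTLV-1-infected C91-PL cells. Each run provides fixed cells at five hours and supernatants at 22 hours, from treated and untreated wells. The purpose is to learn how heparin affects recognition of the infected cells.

These signals arise when pDCs touch virus embedded in a cell-surface matrix. Heparin probably cannot compete there and may instead bridge matrix and pDC.

1. Predict more contacts and interferon, because inhibition of free virions need not carry over.
2. Compare both readouts with the same donor's untreated wells, because donors vary.
3. Test heparin with a soluble TLR7 agonist, because altered responsiveness could mimic an adhesion effect.
4. Assay transmission separately, because it can remain unchanged while sensing rises.
5. Titrate heparin, because the supporting evidence is limited.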